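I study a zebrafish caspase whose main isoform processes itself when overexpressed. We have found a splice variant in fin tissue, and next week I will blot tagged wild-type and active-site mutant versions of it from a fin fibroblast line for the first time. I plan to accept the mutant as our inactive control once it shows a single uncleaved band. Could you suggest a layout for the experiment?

Judge that control by substrate cleavage, because a completely inactive caspase can still be cut by other proteases. Your variant may also process itself differently from the main isoform, so allow for either an intact mutant or two similar lanes. Run empty vector and both constructs at matched times, lysing directly in denaturing buffer, and compare fragment signal divided by fragment plus full-length signal. Fragments lost in the mutant require its activity, an unchanged fraction points to other enzymes, and a partial drop suggests both. Persistent fragments alone are no reason to reject it.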